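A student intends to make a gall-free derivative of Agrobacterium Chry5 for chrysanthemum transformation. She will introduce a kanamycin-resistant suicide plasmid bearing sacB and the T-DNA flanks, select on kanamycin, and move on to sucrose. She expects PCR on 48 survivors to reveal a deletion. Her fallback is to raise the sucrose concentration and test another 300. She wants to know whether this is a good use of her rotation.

**1. Why might her fallback achieve nothing?**

Both parts of it assume that the donor has integrated. In the Chry5 T-DNA region, a suicide donor can give no detectable crossovers, leaving no deletion among hundreds of colonies. Counterselection, however strong, cannot produce the first crossover.

**2. What should she do as soon as the work stalls?**

She should compare kanamycin plates of cells receiving no DNA, the donor, and a replicating kanamycin-resistant plasmid, and examine donor colonies by junction PCR. Colonies without DNA mean that she needs a different marker. Few colonies with the replicating plasmid mean that delivery needs work. Confirmed integrants mean that she can continue with conventional exchange and avoid a scar.

**3. Suppose selection and delivery are sound, but she finds no integrants. How can she get the deletion?**

A marked replicating donor can recover it. She places sacB and a red chromoprotein on a pVS1 backbone without T-DNA borders. She adds 1-kb arms matching the DNA outside the outermost borders, and between them a unit of spectinomycin resistance and GFP flanked by direct FRT repeats.

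Having confirmed the parent's spectinomycin sensitivity, she electroporates and selects on 100 µg/mL spectinomycin at 28°C for three days. She grows roughly eight colonies separately overnight in antibiotic-free liquid and plates on M9 with spectinomycin and 10% sucrose. Green reports the cassette and red reports the backbone, which can persist despite sucrose. She therefore waits for color, restreaks green colonies without red, and confirms replacement with primers beyond both arms.

Next she excises the cassette with an unstable Flp plasmid, leaving one FRT scar, and checks by PCR and loss of green. She grows the cells without antibiotics and verifies loss of the Flp plasmid. Finally, she sequences the genome, confirms the absence of galls against a gall-forming parent control, and separately tests plant delivery with a reporter.

She should put her remaining weeks into this donor and drop the extra 300 colonies.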